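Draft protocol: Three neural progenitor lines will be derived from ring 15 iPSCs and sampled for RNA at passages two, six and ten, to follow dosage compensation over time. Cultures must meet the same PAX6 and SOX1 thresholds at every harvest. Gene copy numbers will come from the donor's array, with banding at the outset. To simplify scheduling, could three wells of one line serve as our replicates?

Comments: Drifting cell identity is the familiar hazard, and your marker thresholds address it. The replication scheme, however, treats a quantity measured once as fixed through many divisions. If that quantity is inherited unreliably, it can shift with time, and samples of one lineage will agree because they share the shift.

Here the quantity is ring content. In iPSCs, rings can lose large segments despite stable donor fibroblasts and a ring in every metaphase, probably through sister chromatid exchange. Your progenitors could inherit such changes. Whether they keep changing is only a suspicion, but if cells with two normal homologues took over, all three wells would show rising expression that resembled compensation.

Donor data and banding can't exclude this, whereas measuring each line at each passage should settle it:

1. Keep all three lines as replicates, since one can't vouch for another.
2. Take DNA and RNA from each of the nine harvests.
3. Run copy-number arrays with SNP probes, checking against the donor for losses, gains and chromosome-wide homozygosity.
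4. Convert calibrated log2 ratios L with C = 2 × 2^L, and model expression against each harvest's own value.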